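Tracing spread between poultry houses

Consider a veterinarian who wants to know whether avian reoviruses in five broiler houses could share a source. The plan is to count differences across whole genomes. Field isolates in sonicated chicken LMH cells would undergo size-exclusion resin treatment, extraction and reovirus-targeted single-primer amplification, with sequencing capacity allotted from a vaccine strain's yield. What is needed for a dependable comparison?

Differences cannot be counted in unsequenced regions, so gaps can make distinct viruses look alike. This preparation invites gaps because residual host nucleic acid can reduce viral reads to a few percent. A vaccine control can conceal that, on evidence from one strain.

Deplete chicken rRNA with probes and RNase H, followed by DNase and bead cleanup, before reverse transcription. Such lysates then usually give mostly viral reads. Allot capacity from a pilot of the field isolates, and compare houses only after confirming all ten segments, about 23.5 kb, in each assembly.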